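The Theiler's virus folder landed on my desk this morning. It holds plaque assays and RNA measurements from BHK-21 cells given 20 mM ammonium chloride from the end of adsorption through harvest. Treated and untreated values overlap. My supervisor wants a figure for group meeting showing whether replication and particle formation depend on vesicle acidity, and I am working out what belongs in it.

I must add that same 20 mM to fresh infections while virus production is climbing fastest. Late addition can slash yield even where treatment from the beginning leaves it intact, so the overlapping values cannot settle this. Support for that pattern is slim beyond a single system, which means finding out in ours.

A synchronized growth curve will show me where the climb falls. I'll bracket its midpoint with starts just before it, at its end and on the plateau, keeping the original schedule alongside. Around the climb, gaps should be under a sixth of a cycle. Each start needs a mock medium change and a baseline sample, and all share one harvest.

My figure will show log10(treated/control) against starting time, for plaques and RNA. If it dips, I have a drug-sensitive period, and I'll want bafilomycin and vesicle pH readings under both schedules before crediting acidity. If it stays at zero, I still need proof of neutralization. Until then, the slide will say that the requirement remains open.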